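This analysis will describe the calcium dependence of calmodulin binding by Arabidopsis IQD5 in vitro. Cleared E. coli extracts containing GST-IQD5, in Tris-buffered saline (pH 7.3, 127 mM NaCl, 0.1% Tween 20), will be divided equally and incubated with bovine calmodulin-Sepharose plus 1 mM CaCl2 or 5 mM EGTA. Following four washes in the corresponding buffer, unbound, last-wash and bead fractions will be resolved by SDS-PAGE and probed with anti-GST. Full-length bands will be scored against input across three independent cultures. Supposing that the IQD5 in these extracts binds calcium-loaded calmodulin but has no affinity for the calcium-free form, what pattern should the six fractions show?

If this experiment gave a wrong answer despite good inputs and clean last washes, the unseen step would be what actually held the protein on the beads. Anti-GST detects the fusion whether it is retained through IQD5, through GST or as an aggregate, and there is no GST-only sample to separate these. However, GST ordinarily shows little affinity for calmodulin or Sepharose, and near-physiological salt, Tween 20 and four washes suppress weak adsorption. Ordinary sticking or aggregation would also tend to appear in both conditions. To counterfeit calcium dependence, GST would have to bind strongly and only with calcium, while to obscure it, background would have to approach the specific signal. Neither is likely with cleared extracts, although GST alone would be an easy confirmation.

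The other unseen quantity is free calcium in the EGTA sample, since incomplete chelation would leave calmodulin loaded and mimic calcium-independent binding. At pH 7.3, EGTA has an apparent dissociation constant of roughly 100 nM. Even a generous 100 µM of carried-over calcium would leave only a few nanomolar free in 5 mM EGTA, far below the micromolar range that loads calmodulin. Conversely, 1 mM CaCl2 is saturating and stays soluble in Tris, and the matching washes maintain both states.

The six fractions should therefore show straightforward calcium dependence. With calcium, the unbound fraction should be depleted of full-length GST-IQD5 relative to input, the last wash should be blank or nearly so, and the beads should give a clear band. Depletion may be only partial if the fusion is in excess or some is misfolded. With EGTA, the unbound fraction should contain approximately the input amount, the last wash should be blank, and the beads should show no band or only a faint trace.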